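A protein can have a labelling enzyme fused directly to it and still pick up hardly any label. That happens in BioID, which finds neighbouring proteins by tagging them with biotin. Some accept the tag badly, possibly for want of exposed lysines, so true neighbours get rejected.

Now think of a phage on a bacterial lawn. To make a plaque, a visible hole, it must both reproduce and spread through agar. Some manage only the first, and their hosts get listed as non-hosts. In each case, being detected takes more than doing the thing we care about.

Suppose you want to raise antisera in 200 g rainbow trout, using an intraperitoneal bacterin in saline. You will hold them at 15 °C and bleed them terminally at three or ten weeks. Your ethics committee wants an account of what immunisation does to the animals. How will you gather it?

You might reach for the standard Speilberg score, but it too has an entry requirement, and whatever fails that requirement goes uncounted. As a neighbour must accept biotin and a phage must spread, a reaction must produce adhesions. Pigment appears only at grades 5–6. Trout, however, often become pigmented after plain bacterin with no adhesions at all, so you would tell the committee too little.

Give every fish two separate grades, one for pigment and one for adhesions: none, single, moderate or extensive. Include uninjected and saline-injected fish, because injection itself can leave pigment. Then go after what all these grades miss. Look for a swollen belly before opening, record any fluid, and search sections of the injection site and organs for fibrin, using martius scarlet blue.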